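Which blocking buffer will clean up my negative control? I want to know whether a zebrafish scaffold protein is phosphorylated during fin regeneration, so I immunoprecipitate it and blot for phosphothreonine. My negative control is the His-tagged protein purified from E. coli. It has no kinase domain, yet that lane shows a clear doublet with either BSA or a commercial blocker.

Test that control before changing buffers, because the antibody may be right. E. coli has its own kinases, which can modify a foreign protein on serine, threonine and tyrosine.

Cut out each band separately and request mass spectrometry, with phosphorylation allowed on all three residues. Phosphopeptides would establish real phosphate, although stretches without coverage remain unknown. Do not assume the lower band is the unmodified form, since both can carry phosphate.

Meanwhile, treat an aliquot with lambda phosphatase and blot it beside an equal amount of untreated protein from that batch. A loss of signal also indicates phosphate. Persistence does not prove nonspecific binding, because lambda can leave some behind even at a higher dose, and alkaline phosphatases may make no visible difference.

Only call the preparation unphosphorylated once you have verified it. Keep to that batch, and use its measured signal and site list as the baseline for comparisons. There is too little evidence to say how common this problem is, so your own sample has to settle it.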